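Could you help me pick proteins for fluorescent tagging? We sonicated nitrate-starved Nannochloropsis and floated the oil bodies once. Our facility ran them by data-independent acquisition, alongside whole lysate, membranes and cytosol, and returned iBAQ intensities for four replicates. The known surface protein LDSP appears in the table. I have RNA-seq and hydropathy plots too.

Divide each iBAQ value by its sample's total and average across oil body replicates. Remove obvious contaminants, then tag mainly the most abundant, consistently detected proteins, including a few unenriched ones. Neither starvation induction nor hydropathy should overturn that order.

Using LDSP's enrichment as a threshold or quality test would be unsafe, because a real coat protein may show none over any control in usable crude material. Check instead that LDSP is plentiful and that staining shows intact droplets. Support for this ranking is slim and comes from spectral counts, so confirm your picks by lipid costaining.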